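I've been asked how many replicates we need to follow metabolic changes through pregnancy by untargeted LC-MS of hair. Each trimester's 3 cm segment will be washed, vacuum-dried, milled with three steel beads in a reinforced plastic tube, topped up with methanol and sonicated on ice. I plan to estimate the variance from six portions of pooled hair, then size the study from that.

Before calculating anything, I notice that the container takes a beating and then holds the extraction liquid. A damaged surface can release material into whatever soaks it, and the instrument receives that along with the sample.

Here the beads will scratch the plastic, reinforced or not, and methanol will draw out contaminants. My pilot would therefore partly measure how reproducibly tubes wear. Uneven wear could inflate the variance and make me order needless replicates. Even wear could give reassuring precision while weak pregnancy markers are suppressed in every run. More replicates wouldn't recover those, and neither would blank filtering, which only deletes false features.

So the preparation has to change before the pilot. I'll mill dry for about 30 seconds and tip the powder, without beads, into a clean, tared tube, with no scraping or rinsing. I'll record its mass and only then add 1 mL of methanol. Blanks will get milling and a mock transfer. Some powder will stay behind, so I'll divide each intensity by the mass transferred and base the number of technical replicates on the variance of those values, though deciding how many women to recruit will also need an estimate of biological variation from individual donors.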